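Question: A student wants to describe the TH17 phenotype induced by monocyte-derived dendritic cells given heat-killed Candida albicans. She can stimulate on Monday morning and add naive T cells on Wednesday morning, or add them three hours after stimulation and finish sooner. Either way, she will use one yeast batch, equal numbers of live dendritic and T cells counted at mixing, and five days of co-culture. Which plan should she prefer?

Model answer: Losing dendritic cells by Wednesday might seem the danger, but counting live cells at mixing keeps the ratio equal. The real difference is how far the signalling partner's programme has advanced when its target arrives. Early exposure weighs heavily in a fate decision, so an influence that appears late may count for little even if it then persists.

Here that influence is probably TGF-β, which limits IFN-γ and takes many hours to be activated after dectin-1 senses yeast. On the quick plan, expect around three in four IL-17+ cells to co-produce IFN-γ, and on the slower plan around one in five. Speed would tempt her to call co-production the typical response to this yeast.

She should prefer Wednesday. However, since the two schedules give opposite pictures of the same stimulus, she should keep a 3 h arm and unstimulated controls from each donor beside the 48 h cultures. Some short-primed wells should receive active TGF-β1 at 20 ng/ml with the T cells. If delayed activation explains the difference, these should resemble the Wednesday wells. Her description must give the priming time with each phenotype.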